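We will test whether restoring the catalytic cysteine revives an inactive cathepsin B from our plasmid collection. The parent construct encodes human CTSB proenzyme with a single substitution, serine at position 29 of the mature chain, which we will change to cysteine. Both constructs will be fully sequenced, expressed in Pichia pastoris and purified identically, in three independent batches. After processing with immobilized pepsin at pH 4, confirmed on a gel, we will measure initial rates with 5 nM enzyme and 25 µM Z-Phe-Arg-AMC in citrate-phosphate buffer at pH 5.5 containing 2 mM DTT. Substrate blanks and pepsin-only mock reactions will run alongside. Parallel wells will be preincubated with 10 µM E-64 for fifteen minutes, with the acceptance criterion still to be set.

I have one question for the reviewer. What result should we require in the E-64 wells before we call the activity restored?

E-64 inhibits cathepsin B by reacting irreversibly with the thiol of Cys29, the very residue you are restoring. At 10 µM it is in two-thousandfold excess over enzyme, and at pH 5.5 the reaction should be complete well within fifteen minutes. The revertant is simply wild-type cathepsin B, so I expect its activity to fall essentially to background.

There is little reason to allow for substantial residual activity. DTT at 2 mM keeps the catalytic cysteine reduced and does not appreciably consume E-64, which reacts poorly with ordinary thiols. Leftover propeptide could lower the uninhibited rate, but it would not create an inhibitor-resistant enzyme, and you are confirming processing. Spontaneous substrate hydrolysis and pepsin carryover are measured by your blanks and mock reactions.

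Inhibition alone would not identify the enzyme, because E-64 blocks many cysteine proteases and Z-Phe-Arg-AMC is not specific to cathepsin B. Your serine parent supplies that distinction. A contaminating Pichia protease should appear in both identically purified proteins, and it is very unlikely to follow only the cysteine construct through three independent batches. A host serine protease would also generally survive E-64. Full sequencing excludes an unintended second mutation, while pepsin processing means the parent is not left looking inactive merely because it cannot activate itself.

A percentage is meaningful only when the starting signal is well clear of noise, but 5 nM active cathepsin B should hydrolyse this substrate briskly. The exact cutoff is a convention that leaves room for measurement error, and I am confident that a real revival will meet a strict one.

Require E-64 to reduce the blank-subtracted initial rate of the cysteine enzyme by at least 95% in each of the three batches, leaving it at or near the rates of the serine parent and mock reactions. Provided the uninhibited rate stands clearly above those controls, you can call the activity restored. Enter that criterion and proceed as designed.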